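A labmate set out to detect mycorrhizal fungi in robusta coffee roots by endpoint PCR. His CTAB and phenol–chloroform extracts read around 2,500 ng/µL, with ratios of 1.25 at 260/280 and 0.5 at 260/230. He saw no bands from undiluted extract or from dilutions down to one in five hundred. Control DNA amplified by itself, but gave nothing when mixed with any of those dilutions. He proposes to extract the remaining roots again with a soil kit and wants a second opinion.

Extracting again is the correct next step. It would be premature if he had only poor ratios to go on, especially with DNA from an inhibitor-removal kit. Such extracts often amplify after dilution, because absorbing ultraviolet light and blocking polymerase are different properties.

Here the control DNA stopped amplifying whenever his extract was present. That demonstrates inhibition throughout the dilution range, so he would not be throwing away a working preparation.

He should grind about 250 mg of fine roots in liquid nitrogen and use a bead-beating kit with an inhibitor-removal filter, adding buffer if the tissue absorbs it. Simply adding PVP to CTAB is not a dependable remedy. He should then dilute each new extract by its reading divided by 20 and use 2 µL in his 25 µL reaction, with the same controls and a no-template tube. With AMV4.5NF and AMDGR, he is looking for a distinct band near 300 bp. The new extracts should be judged on that result, even if their ratios remain low.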